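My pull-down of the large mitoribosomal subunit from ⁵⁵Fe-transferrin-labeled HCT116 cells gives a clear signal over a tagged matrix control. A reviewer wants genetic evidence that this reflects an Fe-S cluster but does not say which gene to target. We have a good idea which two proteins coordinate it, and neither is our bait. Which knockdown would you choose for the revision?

Best answer: Most people deplete ISCU2 and expect fewer counts, but that triggers iron uptake and mitochondrial buildup, so a real cluster can yield more counts. Target your two coordinating proteins, plus those of any other cluster that copurifies. Show that lysate ⁵⁵Fe per milligram is steady, then test whether resin counts, divided by input protein, drop toward the matrix control. Include bait and partner blots, as assembly may suffer. The ISCU2 effect is not seen by every group, so check it by counting lysate and control resin from depleted cells.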